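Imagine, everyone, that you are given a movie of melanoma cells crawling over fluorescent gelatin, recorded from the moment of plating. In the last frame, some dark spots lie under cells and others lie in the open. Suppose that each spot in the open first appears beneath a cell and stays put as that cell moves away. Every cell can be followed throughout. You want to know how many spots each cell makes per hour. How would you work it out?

You would credit each spot to the cell it formed under and divide by the time you watched that cell. Here, that straightforward calculation is correct.

Think about when it would be unsafe. With only a fixed image, you cannot tell how a spot on open gelatin arose. It might be a footprint, or it might come from protease carried on vesicles. And in one mouse melanoma line, such spots can change far more than the count beneath each degrading cell. So with snapshots we count the two separately, divide distant spots by cell-free area and compare with a blank. We also track cells and test conditioned medium before suggesting secretion.

But our movie shows every outlying spot appearing under a cell. We have observed that these are footprints, whichever enzyme produced them. Splitting them by their position in the last frame would merely sort them by whether their maker had left yet.

So follow each cell, count every new spot beneath it once, divide by the hours observed, and report that as its rate of local degradation.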